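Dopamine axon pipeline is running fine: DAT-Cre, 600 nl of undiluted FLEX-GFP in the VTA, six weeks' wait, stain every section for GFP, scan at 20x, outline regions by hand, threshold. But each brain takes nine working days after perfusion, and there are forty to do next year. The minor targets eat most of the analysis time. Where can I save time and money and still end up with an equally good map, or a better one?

Replace hand outlining with atlas registration, using DeepSlice and ABBA, then detect axons with a QuPath pixel classifier. Validate against three finished brains. Staining every third section saves more, with the rest banked for small nuclei and costaining.

Some of those minor targets may be artifacts, because 600 nl undiluted can reach nigral dopamine neurons and increase Cre-independent expression. Pilot 200 to 300 nl at around 2 × 10¹² vg/ml alongside a Cre-negative mouse, and run another negative at your current dose. These reveal leak but can't identify axons in your experimental brains, so check by confocal that TH follows the GFP fibers in each target, starting with the minor ones. Quantify only confirmed fields and list the rest as unconfirmed, since genuine axons can stain weakly.

In the same pilot, try four weeks' expression to cut housing costs, keeping six if distant fibers look weaker. Stay at 20x for thin axons, and settle all changes before starting the forty.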